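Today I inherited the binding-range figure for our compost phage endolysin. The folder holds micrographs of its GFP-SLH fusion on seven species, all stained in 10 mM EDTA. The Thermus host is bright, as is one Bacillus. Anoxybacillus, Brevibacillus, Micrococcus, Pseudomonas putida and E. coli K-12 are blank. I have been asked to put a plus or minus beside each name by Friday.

What would my minus signs mean? These cells all met EDTA, which sheds lipopolysaccharide and loosens S-layers, so I could be looking at surfaces that lost their ligand. I am tempted to accept the two dark Gram-negatives, but lacking the classic SLH ligand doesn't exclude another one.

I'll mark five species unresolved, regrow all seven, and stain matched portions with and without EDTA. Intact untreated cells will define the range. Anything labeled only without EDTA earns a plus, and anything blank both ways gets "no detectable binding."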